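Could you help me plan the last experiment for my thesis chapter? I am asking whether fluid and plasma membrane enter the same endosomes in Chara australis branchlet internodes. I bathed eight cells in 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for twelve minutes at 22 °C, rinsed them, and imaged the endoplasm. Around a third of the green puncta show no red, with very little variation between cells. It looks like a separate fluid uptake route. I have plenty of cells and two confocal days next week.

Spend those days testing whether the green-only puncta survive when both dyes are loaded together on ice. The wall probably retains your dyes differently, so vesicles formed during a short warm pulse may receive only one. That would be just as reproducible as a separate route. Chilling pauses endocytosis while both dyes reach the membrane.

1. At least a day beforehand, clear a chloroplast-free window in each cell by exposing a patch about 200 by 150 µm to intense blue light for three minutes.
2. On the day, chill the cells for ten minutes in artificial fresh water.
3. Keep them on ice for 45 minutes in your mixture of 2 mM Alexa and 10 µM FM4-64. This is the step that matters most, and both dyes must be present throughout. Keep that Alexa concentration, since 0.5 mM is barely visible and 4 mM gives troublesome wall background.
4. Wash in ice-cold dye-free medium, initially for ten minutes. Image one cell immediately. Its wall may glow, but its cytoplasm should have no puncta.
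5. Chase the others for about 40 minutes at room temperature. Give a parallel group your original warm pulse and this same chase.
6. Record the streaming endoplasm through the window, scanning quickly enough to keep moving particles aligned between channels.
7. For each cell, divide double-labelled puncta by all Alexa-positive puncta. Report Pearson's coefficient separately, as it can be modest even when nearly every green spot contains red.

If cold loading brings overlap to around nine in ten or better, describe your earlier mismatch as a probable staining or detection effect. If the mismatch persists, lengthen cold loading until overlap plateaus and check detection limits before proposing another route.

Word the chapter cautiously either way. Support for this approach is limited, and the treatments differ in duration as well as temperature, so improvement neither proves wall retention nor excludes some sorting. A shorter pulse is unlikely to help, because Alexa needs about ten minutes of loading plus washing, by which time the first vesicles have moved on.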